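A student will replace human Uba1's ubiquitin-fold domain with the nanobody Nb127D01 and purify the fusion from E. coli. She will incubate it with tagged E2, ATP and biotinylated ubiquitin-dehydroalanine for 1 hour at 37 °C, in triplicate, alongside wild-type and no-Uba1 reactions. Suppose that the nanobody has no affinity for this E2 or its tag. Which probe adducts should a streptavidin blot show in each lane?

It helps to follow the probe through its two steps. Uba1 adenylates ubiquitin-dehydroalanine, and its catalytic cysteine then either becomes trapped as a stable thioether or forms a thioester that can pass to E2, where trapping can happen again. The first step uses the adenylation and cysteine domains, whereas efficient transfer needs the ubiquitin-fold domain to recruit E2.

You might worry that the fusion differs from wild type in being catalytically dead as well as unable to bind E2. That would require the swap to disrupt most of the enzyme, since even partial activity should give visible labelling in an hour. The ubiquitin-fold domain is a separate C-terminal module, so the core will probably survive its replacement. The blot also checks this directly, because an ATP-driven adduct on the fusion shows that it still activates the probe.

Residual E2 contacts with the core, or direct reaction with the probe, could give some background. Both should be slow without recruitment or activation, and the no-Uba1 lane reveals the direct reaction.

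You should therefore see both Uba1–probe and E2–probe adducts with wild type, at roughly 125 to 130 kDa and about 9 kDa above the tagged E2, respectively. The nanobody fusion should show its own adduct, close to the wild-type position, with little or no E2 adduct. The no-Uba1 lane should show essentially neither. Free probe will appear near 9 to 10 kDa in all lanes if it stays on the gel.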